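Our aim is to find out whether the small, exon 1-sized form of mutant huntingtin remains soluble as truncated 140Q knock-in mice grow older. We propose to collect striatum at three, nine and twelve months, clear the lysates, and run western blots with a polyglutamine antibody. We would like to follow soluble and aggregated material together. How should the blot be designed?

A quick blot with the polyglutamine antibody 1C2 could suggest that there is no soluble fragment at any age, erasing the very change you want to follow. The right design comes from tracing the signal backward from the image to the mouse.

1. Signal requires antibody binding, and this matters most. In these knock-ins, 1C2 misses the fragment although the repeat is long, while mEM48 detects soluble and aggregated forms. Epitope masking is one possible reason, and a simple difference in sensitivity is another. Use mEM48 at about 1:50, provided the allele retains its site just beyond the human exon 1 proline-rich region.
2. Binding requires protein on the membrane. PVDF can lose the fragment while retaining longer species, so use nitrocellulose.
3. The membrane receives only what you transfer. Aggregates stop in the stacking region, so keep it attached. A 4-20% Tris-glycine gel serves for both forms.
4. The gel holds only what you load. Clearing can remove aggregates, so load equal amounts of whole lysate sonicated in RIPA buffer.
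5. The lysate reflects the animal's age. Soluble fragment dwindles in striatum as aggregates accumulate, so make three months your reference. Expect a band still at nine months and possibly none at twelve.

The signal must then be identified. Migration depends on the gel, with about 50 kDa on a Tris-glycine gradient but possibly 60 kDa on 12% Bis-Tris. Mark the position with repeat-matched R6/2 lysate, diluted because its signal is stronger. Mouse IgG heavy chain also lies near 50 kDa, so require the band to be absent from wild type.

Because laboratories disagree in their findings, first probe duplicate lanes of three-month knock-in and both controls with each antibody. With the band verified, run all three ages side by side and read the time course from mEM48.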